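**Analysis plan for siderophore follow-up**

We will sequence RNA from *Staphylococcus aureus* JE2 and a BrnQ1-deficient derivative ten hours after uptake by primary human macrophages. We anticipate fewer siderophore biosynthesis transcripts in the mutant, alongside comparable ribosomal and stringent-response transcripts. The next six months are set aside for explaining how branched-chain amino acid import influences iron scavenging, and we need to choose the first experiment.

Calling this iron-specific regulation would overlook that the mutant becomes broadly unable to induce genes in these macrophages, despite its normal-looking ribosomal and stringent-response transcripts.

We will therefore first trigger culture-validated, anhydrotetracycline-inducible Cerulean in both strains intracellularly, at one and ten hours in separate wells. Responding fractions will be compared with concurrent wild-type and vehicle controls. Wild-type failure or a never-responsive mutant will prompt troubleshooting. Regulator work will require a late response from both strains. If the early response is lost only in the mutant, we will report the low siderophore transcripts as part of a general defect.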